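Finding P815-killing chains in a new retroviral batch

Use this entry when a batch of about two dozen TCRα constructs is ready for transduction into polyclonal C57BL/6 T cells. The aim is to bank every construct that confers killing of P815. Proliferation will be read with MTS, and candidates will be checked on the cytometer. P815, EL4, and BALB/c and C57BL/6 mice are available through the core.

1. Screen against both P815 and BALB/c splenocytes, which share H-2d. Tumor wells alone lose about half the killers. Splenocytes reveal those chains but can miss others.
2. Arrest stimulators with mitomycin C at 37°C so they cannot divide: 25 µg/mL for 45 minutes for splenocytes, and 50 µg/mL for 60 minutes for P815. Wash out the drug.
3. Plate 100,000 T cells with 300,000 splenocytes (round-bottom) or 50,000 P815 (flat-bottom) in 200 µL. Include unstimulated and syngeneic wells for background, plus untransduced and vector-only cells for the normal allogeneic response.
4. Read MTS at 72 hours. Advance chains significantly above their backgrounds and both controls in either assay, because demanding a tumor response would discard the rescued killers.
5. Culture 600,000 T cells with 300,000 untreated fluorescent P815 or EL4 cells in 2 mL for 24 hours. Count dead targets with 75 µM propidium iodide, since proliferation does not establish killing.
6. Bank constructs that kill P815 above both controls and spare the syngeneic EL4.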